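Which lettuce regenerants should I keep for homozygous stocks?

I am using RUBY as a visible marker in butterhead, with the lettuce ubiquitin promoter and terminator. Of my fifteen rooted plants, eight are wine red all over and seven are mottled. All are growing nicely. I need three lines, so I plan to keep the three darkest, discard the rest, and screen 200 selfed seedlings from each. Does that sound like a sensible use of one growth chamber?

Keep at least six red plants and several mottled ones, and sow wild type in staggered batches now. Your darkest three could each give anywhere from no selfed seed to about 50. With that cassette, uniform deep color seems to bring male sterility, however healthy the leaves or yellow the pollen. Mottled plants usually set seed and can produce solid red offspring.

As soon as the red plants bloom, rub wild-type pollen onto their stigmas. Label those heads, collect them a fortnight later, and let the remainder self. Plan for tens of seedlings per line. This advice rests on little material, so count your own filled seed before allocating shelves.

Carriers from the crosses will be hemizygous, and about half the seedlings should be pigmented if there is one insertion. Confirm any candidate homozygote from selfing by testing its progeny, but be ready to maintain hemizygotes, as you may find none.

Since you only need a marker, consider switching to the Arabidopsis ubiquitin 10 promoter and pea RBCS terminator. That weaker combination gives pink plants that generally self successfully.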